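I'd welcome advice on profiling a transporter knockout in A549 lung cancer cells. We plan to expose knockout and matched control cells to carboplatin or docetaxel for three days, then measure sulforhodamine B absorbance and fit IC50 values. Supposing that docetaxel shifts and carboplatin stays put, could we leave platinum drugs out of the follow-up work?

Calling that result docetaxel-specific could discard a real carboplatin effect, because one drug's shift doesn't show that you waited long enough for the other. In OVCAR-3 with miR-200c inhibited, paclitaxel resistance is evident at 72 hours, while carboplatin resistance is unseen then and tops tenfold at 120. This isn't established for your knockout, but it justifies a few more plates.

Run 72-hour and 120-hour carboplatin exposures side by side. Seed so that untreated wells grow for all five days, extend the dilutions downward, and fix a baseline plate at dosing. Normalize each line to its own untreated wells at each endpoint. From independent repeats, report IC50(knockout)/IC50(control) with its duration and confidence interval.

Then correct for growth with GR = 2^[log(T/T0)/log(U/T0)] − 1, where T is treated, U is untreated and T0 is baseline. If this erases a late gap, look into unequal growth. If the gap holds, keep carboplatin in the follow-up. If the curves coincide at both times, record no detectable difference through 120 hours and proceed with docetaxel.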